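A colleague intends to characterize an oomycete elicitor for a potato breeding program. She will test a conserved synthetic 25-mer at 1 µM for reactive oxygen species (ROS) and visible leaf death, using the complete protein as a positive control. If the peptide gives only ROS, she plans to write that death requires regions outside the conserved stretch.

That conclusion would be premature. An SGP1 elicitor segment that gives ROS without obvious death in *Nicotiana benthamiana* kills once attached to His-tagged maltose-binding protein. Her potato system may differ, so she needs a direct test.

She should add 10 and 50 µM peptide and a solvent-matched inactive control. Failing death there, she should infiltrate the same 25 residues on that carrier at 1 µM, opposite identically purified carrier alone. If only the fusion proves lethal, she should drop the claim, map death with fusions, and retain peptides for ROS.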